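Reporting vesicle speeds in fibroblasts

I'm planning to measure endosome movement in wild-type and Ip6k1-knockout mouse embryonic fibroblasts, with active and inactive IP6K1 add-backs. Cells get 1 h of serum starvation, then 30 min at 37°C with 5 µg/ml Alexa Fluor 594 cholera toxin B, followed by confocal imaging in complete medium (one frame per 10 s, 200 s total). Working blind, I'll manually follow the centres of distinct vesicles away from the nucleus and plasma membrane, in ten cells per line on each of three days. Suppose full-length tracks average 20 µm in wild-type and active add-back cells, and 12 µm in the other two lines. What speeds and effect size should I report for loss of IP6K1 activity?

If these numbers turned out to be wrong despite a clean rescue, where would I look? The add-backs tie the difference to kinase activity, but they can't reveal a measurement error that also follows kinase activity or affects all four lines.

Working backwards from the tracks, I first reach the frame interval. Endosomes pause, reverse and make brief runs at roughly 1 µm/s, so joining positions 10 s apart underestimates their paths. Requiring full-length tracks also favours slower vesicles that stay in focus. Could that create the difference? The knockout would need to hide much more movement between frames, or selectively lose its fastest vesicles. I'd expect such losses to affect the more mobile lines most, narrowing the gap. The average steps of 1.0 and 0.6 µm are also well above a rough centring error of 0.1 to 0.2 µm, and short enough to follow distinct vesicles. So sampling mainly affects what I call the speed.

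Further back is labelling. If IP6K1 activity changed toxin binding or uptake, the active add-back would restore that too, and the controls would look fine. But I'm measuring positions, and a dimmer vesicle has the same centre. Labelling would have to differ enough to hide a whole fast population or put the tracer in a different compartment. With distinct cytoplasmic vesicles trackable in every line, and the surface and perinuclear pools excluded, that seems unlikely to explain 8 µm out of 20.

I'd therefore report 0.10 µm/s (20 µm in 200 s) for wild-type and active add-back cells, and 0.06 µm/s for knockout and inactive add-back cells. Loss of IP6K1 activity lowers the mean speed by 0.04 µm/s, or 40%. I'd describe these as mean track speeds of cholera toxin B vesicles, including pauses and sampled every 10 s.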